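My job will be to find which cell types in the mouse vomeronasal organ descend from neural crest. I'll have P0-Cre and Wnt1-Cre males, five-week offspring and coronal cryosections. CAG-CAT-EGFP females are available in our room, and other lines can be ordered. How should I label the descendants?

The convenient crosses would funnel both drivers through one readout, and tests with a common requirement fail together when it isn't met. Antibodies against two parts of a proline-arginine repeat protein can both miss it in sections although extracts contain it, possibly because its shape hides it.

Here I could wrongly exclude a whole cell class. Next door, in postnatal olfactory epithelium, CAG-CAT-EGFP can leave receptor neurons dark with either driver, while P0-Cre with ROSA26-lacZ marks some. Labs disagree, and for my organ this is only a suspicion to test.

I'll therefore cross the drivers to ROSA26-lacZ too. Before believing any negative, I'll require evidence that the reporter recombines when my drivers act, and that germline Cre makes it label nearly every cell of that type at five weeks.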